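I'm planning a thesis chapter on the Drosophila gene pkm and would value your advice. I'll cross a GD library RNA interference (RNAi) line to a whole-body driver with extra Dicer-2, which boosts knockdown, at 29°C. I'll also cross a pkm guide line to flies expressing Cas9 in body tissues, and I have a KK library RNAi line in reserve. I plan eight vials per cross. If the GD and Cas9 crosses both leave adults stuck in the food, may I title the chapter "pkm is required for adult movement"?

Test germline nulls, flies that inherit a disabled gene, before you claim any requirement. In Drosophila, strong RNAi and body-tissue CRISPR against pkm both leave adults stuck in their food, but pkm nulls don't get stuck. Your title would describe as essential a gene that flies move without.

Start by obtaining or making two independent nulls, and confirm both by sequencing. Germline CRISPR with four guides works, keeping deletions that shift the reading frame. It takes several generations, so begin now.

Raise the nulls beside your reagent crosses and driver-only controls, all at 29°C. Invert the vials before adults emerge so that immobile flies can be counted before they disappear into the food.

Let the nulls decide the wording. A shared defect would support a requirement, ideally with rescue by restoring the gene. Normal nulls, which you should expect for pkm, mean that it is dispensable for this trait under these conditions, although subtle functions could remain.

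To explain the mismatch, run each reagent in both null and wild-type backgrounds. Count only true nulls in the former, and compare each group with its reagent-free siblings. A defect that persists with no functional target is an artifact. If it disappears, that suggests compensation in the nulls or, for CRISPR, a side effect of cutting at sites the null has lost.

Don't use your reserve line as a tiebreaker. The pkm KK line kills flies even in a null background, so its lethality is an artifact. That verdict applies to that reagent alone.

The student wrote back, "What actually makes them stick, and would the answer change your advice?"

The expert replied, "That is unsettled. Separate artifacts that look alike are the likely explanation, but the defect could be real, with nulls compensating. Either way, a requirement has to show up in a null, so start those stocks and leave the claim out of your title."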